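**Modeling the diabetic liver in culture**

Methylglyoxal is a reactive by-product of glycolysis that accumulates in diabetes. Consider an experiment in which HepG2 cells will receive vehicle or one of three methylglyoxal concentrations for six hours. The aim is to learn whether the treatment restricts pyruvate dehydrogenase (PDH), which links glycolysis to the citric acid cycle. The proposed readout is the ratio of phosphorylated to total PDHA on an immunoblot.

The choice of methylglyoxal matters here, because this compound can lower PDH activity without a detectable rise in inhibitory phosphorylation. A flat ratio may therefore conceal the very restriction being sought. The complex has a separate brake in the reversible oxidation of cysteines on its DLAT subunit. In peroxide-treated HEK293T cells, that brake lowers activity even while phosphorylation drops and respiration climbs. Findings vary among laboratories, so the relationship should be verified in the cultures at hand.

The first and most important step is to measure activity and phosphorylation in the same samples. Treat cells at the intended doses, duration and density, and reserve part of each harvest for the blot. Prepare mitochondrial lysates from the remainder. Record NADH formation with and without pyruvate, including 0.2 mM GNE-140 so that lactate dehydrogenase cannot consume the product. Then calculate:

PDH activity = (rate with pyruvate − rate without pyruvate) / amount of protein

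This value describes the extracted enzyme and should not be presented as flux through intact cells.

Second, examine DLAT in parallel by PEG exchange. Free thiols are blocked, and reversibly oxidized cysteines are then reduced and tagged with PEG, producing slower bands on an immunoblot. The procedure takes several hours. Greater oxidation generally accompanies lower activity.

Third, try to separate the two brakes with the kinase inhibitor dichloroacetate and the antioxidant Trolox. After loss of GLO1, which helps clear methylglyoxal, dichloroacetate leaves the deficit in place, while 4 mM Trolox for 1 hour restores activity. Applying this to added methylglyoxal is an extrapolation. Trolox also lowers phosphorylation slightly, so blot these samples too.

Retain the ratio as an indicator of direction if it moves opposite to activity. Where activity declines and the ratio is level or lower, base the model on measured activity and investigate DLAT oxidation.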